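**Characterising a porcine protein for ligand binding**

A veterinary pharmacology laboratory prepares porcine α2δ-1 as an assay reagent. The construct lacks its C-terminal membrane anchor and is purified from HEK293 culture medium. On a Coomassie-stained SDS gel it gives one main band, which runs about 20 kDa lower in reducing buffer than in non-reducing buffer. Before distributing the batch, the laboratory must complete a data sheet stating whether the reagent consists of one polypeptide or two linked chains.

Reduction generally slows a single chain, so a faster band invites the conclusion that δ has detached. Soluble α2δ-1, however, can show this shift while remaining mostly uncleaved. The cause is unknown, and neither the direction nor the size of the movement establishes processing. What matters is whether the main species keeps its C-terminus and its mass after reduction.

1. Calculate the expected loss from the δ portion of the construct. In the truncated human protein this is about 11 kDa, plus attached glycans.
2. Blot reduced and unreduced samples with an antibody that recognises porcine δ, or use a C-terminally tagged version. Signal in the reduced main band indicates uncleaved protein. An N-terminal tag cannot distinguish the two forms.
3. Stop the gel while small products are still on it. Free, tagged δ is expected near 25 kDa. If that band is faint and the large band is strongly labelled, cleavage is probably minor.
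4. Incubate an aliquot of the actual batch with 10 mM DTT overnight at 4 °C, alongside an unreduced aliquot. Desalt both and acquire linear-mode MALDI-TOF spectra in sinapinic acid. Uncleaved protein gives masses within about 0.1 kDa of each other. Do not use the sequence mass as the reference, because glycans can add tens of kilodaltons.
5. Check that the blot and spectra agree. Incomplete reduction can hold cleaved chains together, so resolve any conflict by repeating under denaturing conditions. Neither technique gives a precise cleaved fraction.

Until then, the data sheet should list both apparent sizes, state that they do not establish processing, and describe the batch as probably mostly uncleaved, possibly with a small cleaved fraction. That expectation rests only on soluble human and similar porcine constructs, so other hosts or truncations need their own test. Uncleaved material can serve in binding assays but may not regulate channels as the mature subunit does.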